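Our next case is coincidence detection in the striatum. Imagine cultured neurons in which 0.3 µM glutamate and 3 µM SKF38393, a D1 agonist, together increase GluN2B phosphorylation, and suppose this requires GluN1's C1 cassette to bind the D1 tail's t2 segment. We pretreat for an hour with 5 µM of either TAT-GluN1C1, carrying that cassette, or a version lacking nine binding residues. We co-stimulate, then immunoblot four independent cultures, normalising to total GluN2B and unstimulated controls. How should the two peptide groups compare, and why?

Let's draw the D1 tail touching GluN1's C1 cassette, with an arrow from that contact to GluN2B phosphorylation. Free C1 peptide should occupy t2 and compete with the real GluN1, while the deletion peptide should leave the contact intact.

Now we ask what else differs between our groups. Both receive TAT at the same dose for the same hour, so carrier effects should largely cancel. Deleting nine residues could alter charge and uptake, but TAT drives entry in both. Any shift in resting phosphorylation would show up in unstimulated wells given the matching peptide, so those make the best denominators.

What wouldn't cancel is an effect of the intact cassette on either receptor alone. It sits on D1's tail, and C1 can also bind calmodulin, so could we simply be silencing a receptor? To explain a lost response, that impairment would have to be substantial. Yet D1 couples to G protein mainly through its intracellular loops and transmembrane core, and the peptide leaves the NMDA receptor's agonist sites, pore and own tail in place. Wholesale silencing is therefore unlikely. Checking D1-driven cAMP and calcium entry at an effective glutamate dose would support that attribution, but doesn't change our prediction.

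We expect co-stimulation to raise phospho-GluN2B relative to total GluN2B with the deletion peptide, much as it does without peptide. With TAT-GluN1C1, the ratio should be clearly lower, near the unstimulated value of one if competition is efficient, because the decoy breaks the contact that lets the two weak signals combine.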